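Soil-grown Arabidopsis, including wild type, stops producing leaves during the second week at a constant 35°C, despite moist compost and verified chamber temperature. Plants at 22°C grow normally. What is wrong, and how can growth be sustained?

Most likely the air is too dry. At 60% relative humidity, air at 35°C has about twice the drying power it has at 22°C, so leaves probably lose water faster than roots supply it, even in moist compost. In humid air, Col-0 can grow for weeks at 35°C, though don't expect seed.

Log humidity at plant height while the chamber is hot, and hold it at 80% or more with a humidifier or vented covers, then recheck the temperature. The exact threshold is uncertain, so treat 80% as a starting minimum.

Two things could be making it worse. Lamps can heat leaves and dark compost above air temperature, so check both with a fine thermocouple, and use pale pots and about 100 µmol/m²/s of light if they run hot. Warm, saturated compost also starves roots of oxygen. If roots are brown and soft, add a quarter perlite by volume and drain trays after watering.

To confirm the cause, compare ten plants each at your current humidity and at 80% or more, both at 35°C, counting leaves twice weekly for three weeks. Move a few stalled plants to 22°C too, since new leaves within a week or so show that the apex survived.

If humid plants also stall, establish plants at 22°C for two weeks, give them three days at 28°C, then use 32 to 34°C days with 22 to 25°C nights. If the temperature must be constant, use 28 to 30°C. If 35°C is essential, transfer established plants and sample within five to seven days, before they stall.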